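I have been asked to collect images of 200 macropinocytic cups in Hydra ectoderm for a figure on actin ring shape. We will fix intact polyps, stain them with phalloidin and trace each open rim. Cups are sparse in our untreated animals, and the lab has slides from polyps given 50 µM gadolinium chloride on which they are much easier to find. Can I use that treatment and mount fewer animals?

I would hesitate if I needed filled vesicles, since gadolinium raises cup numbers in intact Hydra without a detectable rise in short-pulse dextran uptake. But I am tracing open rims, so the structure counted on those slides is exactly the one I need. Whether it later closes has no bearing on my yield. I will count traceable cups per treated animal over my usual imaging area, divide 200 by that number and round up. Then I will mount that many polyps, spread across independent preparations, and label the figure as gadolinium-treated.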